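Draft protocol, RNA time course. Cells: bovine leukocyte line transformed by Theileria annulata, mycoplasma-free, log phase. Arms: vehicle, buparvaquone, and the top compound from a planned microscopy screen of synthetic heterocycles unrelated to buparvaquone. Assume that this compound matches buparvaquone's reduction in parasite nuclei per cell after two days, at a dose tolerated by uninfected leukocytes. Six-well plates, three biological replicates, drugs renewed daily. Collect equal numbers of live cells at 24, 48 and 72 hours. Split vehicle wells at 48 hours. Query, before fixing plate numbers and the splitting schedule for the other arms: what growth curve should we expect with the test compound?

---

These leukocytes proliferate because the schizont maintains their growth signalling. Buparvaquone poisons parasite respiration, that signalling fades, and the host cells slow, arrest and often die over several days. It is tempting to give the same curve to a compound with the same effect on nuclear counts.

However, nuclei per cell is a ratio, set by how fast parasite nuclei are made or destroyed and how often they are shared between daughter cells. If a compound blocks parasite nuclear replication while leaving the schizont alive and signalling, each host division roughly halves the count. Two divisions in two days could give a fourfold reduction with no growth arrest at all. A screen for fewer nuclei per surviving cell could well favour such compounds, since continued host division strengthens their apparent effect.

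General host toxicity is a smaller concern because uninfected leukocytes tolerate the dose, and daily renewal makes recovery through drug decay unlikely. The hit could still kill the parasite outright, but unrelated chemistry gives no reason to assume buparvaquone's mechanism. If its wells keep growing and only the vehicle wells are split, the 72 hour RNA would mix drug response with crowding. Collecting equal numbers of live cells would not correct that.

The best planning expectation is therefore growth close to vehicle through 48 hours and possibly 72, with slowing later as parasite material runs short. Confidence is moderate because the mechanism is unknown. Allocate enough plates to split the test arm like vehicle, and make a three day pilot count once the hit is chosen, so that every arm can be split at the same density threshold.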